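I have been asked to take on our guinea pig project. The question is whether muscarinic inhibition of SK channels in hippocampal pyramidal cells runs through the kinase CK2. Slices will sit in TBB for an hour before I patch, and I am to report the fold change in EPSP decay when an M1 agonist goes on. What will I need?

My baseline will already contain TBB, so fold changes will hide its own action. In juvenile rat CA1 at room temperature, CK2 inhibitors slow decay, TBB even under SK blockade. TBB can also make the agonist look inactive while somatic SK current still falls by about half.

Reports differ between labs, and guinea pigs need checking anyway. I'll compare raw pre-agonist decay with vehicle at matched voltage and EPSP size. Unless that excludes a meaningful shift, I'll test CK2 dependence on apamin-sensitive current and confine my conclusion to the soma.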